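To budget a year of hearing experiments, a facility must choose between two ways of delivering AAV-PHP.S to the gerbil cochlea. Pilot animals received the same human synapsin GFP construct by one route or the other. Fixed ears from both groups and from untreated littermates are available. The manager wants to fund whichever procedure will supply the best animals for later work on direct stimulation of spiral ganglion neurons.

A hasty ranking by percentage of green neurons could favour a route that also labels hair cells or kills neurons.

Fluorescence arises wherever the vector enters and its promoter works. Synapsin does not exclude inner hair cells, and most can be positive after neonatal delivery. Both populations therefore need counting.

Hair cells form a row winding around the modiolus, so thin axial cuts catch very few. Cut 220 µm sections perpendicular to that axis to expose rows alongside their neurons. Stain for GFP, calretinin and parvalbumin, clear, and image each turn confocally. Score hair cells positive above the non-neural background mean plus two standard deviations.

Let C be untreated density, T treated density and P positive density, measured per ganglion volume for neurons and per 100 µm for hair cells. A fraction T/C survives, and P/T of those express. Multiplying gives yield, P/C, which cell loss cannot inflate.

Fund the route combining high neuronal yield with little hair cell expression. If both label hair cells, budget for kanamycin-ablated controls in the stimulation work.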